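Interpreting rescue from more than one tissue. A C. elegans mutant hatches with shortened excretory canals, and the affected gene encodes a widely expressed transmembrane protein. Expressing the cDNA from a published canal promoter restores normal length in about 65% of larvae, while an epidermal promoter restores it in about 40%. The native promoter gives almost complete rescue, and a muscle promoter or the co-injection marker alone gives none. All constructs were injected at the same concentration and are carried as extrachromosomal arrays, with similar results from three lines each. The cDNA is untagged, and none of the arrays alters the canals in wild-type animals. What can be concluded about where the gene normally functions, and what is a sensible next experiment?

Expression from either promoter is sufficient for partial rescue, but this does not establish where the gene is normally required. The canal cell is the best guess, with a possible epidermal contribution. Multicopy arrays can leak into the other tissue, or excess protein may act from neighboring cells, and 65% versus 40% could simply reflect promoter strength or timing. Canal promoters such as pgp-12 and glt-3 can also be active elsewhere in embryos, when outgrowth begins, so image reporters for both promoters in whole embryos. If the canal driver is broad, repeat the rescue with the cleaner T28H11.8 promoter, though it may miss lumen initiation.

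Next, tag the endogenous gene with GFP and a degron on a cytoplasmic region, confirm that tag-only animals hatch with normal canals, and deplete it in the canal, the epidermis and both. ZF1 suits embryos, provided the ZIF-1 drivers are specific and act before canal outgrowth. A zif-1(gk117) background prevents early degradation by endogenous ZIF-1. Verify GFP loss only in the targeted tissue and measure canals at hatching. Shortening after one depletion shows a requirement there, while a stronger combined defect suggests both contribute. If tagging fails, use mosaic analysis with the native rescuing array.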